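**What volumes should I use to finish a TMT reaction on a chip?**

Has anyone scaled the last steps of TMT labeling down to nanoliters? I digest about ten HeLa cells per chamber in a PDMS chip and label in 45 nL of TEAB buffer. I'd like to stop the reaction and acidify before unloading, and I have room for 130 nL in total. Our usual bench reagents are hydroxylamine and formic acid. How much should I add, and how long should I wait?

Swap the hydroxylamine for Tris. In PDMS, hydroxylamine followed by formic acid can darken channels and create bubbles that block flow. Tris consumes spare TMT without that trouble, even in TEAB.

Add 15 nL of 200 mM Tris, pH 8, for 50 mM final. Shake for an hour, because on-chip mixing is too slow for the usual 15 minutes. Then add 60 nL of 10% formic acid to reach 5% in 120 nL.

This rests on limited visual evidence, so confirm that an empty chip given these reagents stays clear after acidification.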